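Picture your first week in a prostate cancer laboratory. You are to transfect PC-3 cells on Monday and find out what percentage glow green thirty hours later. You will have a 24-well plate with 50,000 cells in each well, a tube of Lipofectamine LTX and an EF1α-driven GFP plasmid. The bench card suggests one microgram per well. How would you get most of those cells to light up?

Many of you will want to be generous with the plasmid. But follow that card and you can expect only about two fifths of the cells to glow. Give them a tenth as much, with just as much lipid, and a little over two thirds will.

Why would less work better? DNA in the cytosol is an alarm signal, and these cells respond strongly to it. Lowering the dose turns part of that response down, though most antiviral genes remain induced. The quieter alarm is probably why more cells express. Notice, however, that you have also multiplied the lipid available per plasmid by ten, which might improve delivery. You collect the benefit under either explanation by leaving the lipid volume alone. For the same reason, skip the carrier DNA, which could put you back where you started.

With another line, reagent or construct, you would check the dose first. For Monday's experiment, cross out the microgram and give each well 0.1 µg of plasmid complexed with 2.75 µL of LTX.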